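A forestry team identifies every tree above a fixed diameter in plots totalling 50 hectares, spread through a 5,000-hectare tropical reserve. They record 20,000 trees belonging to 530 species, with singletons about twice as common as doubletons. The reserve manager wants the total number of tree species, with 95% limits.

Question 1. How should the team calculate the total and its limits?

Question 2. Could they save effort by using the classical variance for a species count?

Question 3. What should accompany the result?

Answer 1. Extrapolate the logseries, and compute the variance from the observed counts and both areas. After testing the fit, solve s = α ln(1 + n/α) with s = 530 and n = 20,000, giving α ≈ 100. For a = 50 and A = 5,000, ω = aα/n ≈ 0.25 and S = α ln(1 + A/ω) ≈ 990. Then

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x),

where U = S − s, x = a/(a + ω) and X = A/(A + ω). The standard error is about 31, so the limits are 990 ± 60.

Answer 2. No. Fisher's variance plateaus at α ln 2, giving a standard error near 8 whether they surveyed 1% of the reserve or most of it. Their real uncertainty is nearly four times that, even under a perfect logseries.

Answer 3. They should warn that the limits exclude model error and clumping. Lognormal or geometric abundances could make the total much too high, and extrapolation beyond double the sampled area lacks field validation.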